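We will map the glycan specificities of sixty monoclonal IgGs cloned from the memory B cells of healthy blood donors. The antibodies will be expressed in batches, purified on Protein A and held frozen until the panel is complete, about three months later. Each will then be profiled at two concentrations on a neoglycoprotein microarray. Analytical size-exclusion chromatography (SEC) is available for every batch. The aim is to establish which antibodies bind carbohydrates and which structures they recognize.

A selective array signal can come from damage to an antibody as well as from its native specificity. Freezing in plain buffer can generate such signals with little change in analytical SEC. This plan therefore relies on stabilization before freezing and on quality assessment within the array.

**Preparation.** Eluates will be neutralized immediately, because acid causes similar artifacts, and passed through preparative SEC into PBS where feasible. Each batch will include a control IgG with a known protein target. Concentrations will be recorded first, and unfrozen references will be reserved and profiled promptly.

**Stabilization.** No test sample will be frozen until it contains 0.2 M trehalose, obtained by combining 1 M stock and antibody at 1:4 by volume. Recorded concentrations will be multiplied by 0.8. Trehalose keeps later absorbance and SEC measurements possible. Because its competition with glucose-binding antibodies is untested, suspected cases will also be stored in 1% BSA, using 10% stock at 1:9. Aliquots of 20 µL will be frozen rapidly, held at −80 °C and thawed once in water.

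**Array quality.** We will list as artifact-prone every spot that gains signal when fresh control IgG is acid-treated or repeatedly frozen in PBS alone. We will also monitor dinitrophenylated BSA, Kdo trisaccharide, highly charged glycosaminoglycans and linker-dependent galactose disaccharide signals, where those components are printed.

**Assignment.** Signals will be considered suspect if they occur in the batch control, follow charge, or depend on one linker. Binding to a family of related glycans will strengthen an assignment. Antibodies binding only listed spots will be excluded, at the risk of losing true binders. Priority exclusions will be retested after preparative SEC or re-expression, and all hits will require an independent assay.

**Limits.** Support for stabilization is limited to rapid freezing of very few antibodies and does not establish protection over months. Each stored profile will therefore be checked against its early reference.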